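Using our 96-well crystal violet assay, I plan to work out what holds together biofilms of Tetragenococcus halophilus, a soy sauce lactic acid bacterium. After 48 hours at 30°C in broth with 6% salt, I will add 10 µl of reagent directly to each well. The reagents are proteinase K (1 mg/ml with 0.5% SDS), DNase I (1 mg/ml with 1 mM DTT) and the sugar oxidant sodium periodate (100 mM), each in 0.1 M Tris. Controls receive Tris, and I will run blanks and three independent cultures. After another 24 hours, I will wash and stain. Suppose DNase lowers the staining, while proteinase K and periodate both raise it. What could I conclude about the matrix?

Assuming wells of 100 to 200 µl, each reagent is diluted roughly ten- to twentyfold into spent broth containing about 1 M salt. The resulting 5 to 10 mM Tris may not neutralize the accumulated lactic acid, so the treatments probably act in salty, acidic conditions.

The proteinase addition carries 50 µg of SDS, about 170 nmol, which the Tris control lacks. One absorbance unit of crystal violet represents only about 4 nmol of dye per well. Anionic SDS binds both protein and this cationic dye, and high salt favors its deposition, so retaining a few percent could outweigh any loss from digestion. The enzyme itself supplies only about 0.3 nmol of protein and is a much smaller concern. Increased staining therefore says little about matrix protein.

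Periodate arrives at 1 µmol per well, alongside an equal amount of Tris, which it can attack. Even 0.1% residual glucose would add up to another micromole, with each molecule consuming several of periodate. Little oxidant may reach the matrix, and partial oxidation creates aldehydes that can cross-link material and help it survive washing. A rise cannot exclude a structural polysaccharide.

The DNase result looks simpler, but molar salt and acidity strongly inhibit DNase I, and DTT can inactivate it when calcium is scarce. Ten micrograms acting for a day might still cut enough DNA. However, these wells alone receive 50 to 100 µM DTT. That is a weak reducing dose, yet its 10 nmol probably exceeds the disulfides in a few micrograms of surface protein, so loosening of protein adhesins remains a credible alternative.

The pattern would suggest a role for extracellular DNA without establishing it, and it almost certainly could not rule out protein or polysaccharide. Before assigning a composition, replace the spent broth with a buffer suited to each reagent, and compare each treatment with its exact vehicle, including SDS alone and DTT alone wherever those additives are retained.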